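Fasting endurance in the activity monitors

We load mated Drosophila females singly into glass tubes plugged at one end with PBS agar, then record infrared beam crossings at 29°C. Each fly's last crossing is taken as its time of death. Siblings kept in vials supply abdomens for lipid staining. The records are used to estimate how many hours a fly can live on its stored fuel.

1. **Replace the PBS plug with the mineral base of the holidic diet.** This choice matters most. Flies on PBS can die days before their stores require it, and precise timing cannot recover those days.

2. **Prepare one litre.** Autoclave 20 g agar in about 850 mL purified water. At about 60°C, add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. From separate stocks, add 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Bring to volume without other nutrients. Verify these recalled amounts against the published formula.

3. **Hold 65% humidity and renew tubes every second day,** because dry plugs also kill. Confirm deaths by eye twice daily.

4. **Book the monitor for at least ten days.** Survival can reach about that long at 29°C, although most flies die earlier.

5. **Keep siblings at 15 per vial for dissection through day seven or later,** guided by a pilot. Lipid falls in the fat body and rises in oenocytes for roughly three days. Oenocyte droplets then recede, and small droplets appear in nearby fat body after about day five, so stopping early hides the reversal.

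6. **Give channels to PBS, water agar and pH-matched mineral agar without acetic acid.** The acid provides about 10 kcal/L, though the benefit seems largely independent of this. Where calorie-free plugs disagree, the shorter time reflects more than reserves.

7. **Assay triglyceride and glycogen near death,** since stillness does not demonstrate empty stores.

8. **Record medium, strain, sex and temperature with each result.** Evidence is limited, the mechanism is unsettled, and no conversion factor exists, so use step 6 to confirm the benefit in tubes. PBS remains acceptable for acute responses and matched comparisons.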